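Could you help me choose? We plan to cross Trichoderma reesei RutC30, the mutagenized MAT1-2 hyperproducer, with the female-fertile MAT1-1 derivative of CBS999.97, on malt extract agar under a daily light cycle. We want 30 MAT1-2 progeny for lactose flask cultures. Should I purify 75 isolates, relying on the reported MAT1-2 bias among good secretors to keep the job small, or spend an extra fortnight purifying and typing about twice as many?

RutC30's female sterility is the usual concern, but your partner can make the fruiting bodies, so that won't stop you.

I would look harder at the fact that you can count only offspring that survive, and that one parent has been through mutagenesis. Such parents often carry rearranged chromosomes and harmful mutations. Some products of meiosis then die, taking nearby alleles with them, and picking at random among the living cannot bring those back.

Here the survivors are your purified germlings, and the scarce allele is MAT1-2. You couldn't deduce that direction, and spore death is only the probable explanation, but it is how this pair behaves. Your 75 isolates would yield about 20 of the 30 strains you need.

The reported bias won't rescue you. MAT1-2 makes up only about 27% of all viable progeny from these parents, and its enrichment among good secretors starts from that low baseline. Even in the best third, expect it to be a minority.

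So take the extra fortnight, and size the batch from the whole-population frequency. At 0.27, you need about 111 viable isolates on average, or 142 for 95% assurance. Divide by your establishment rate to get the number to pick. Spread about 30 ascospores per water-agar plate, leave them at 30°C for at least 48 hours, and take every germling on each plate you use.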